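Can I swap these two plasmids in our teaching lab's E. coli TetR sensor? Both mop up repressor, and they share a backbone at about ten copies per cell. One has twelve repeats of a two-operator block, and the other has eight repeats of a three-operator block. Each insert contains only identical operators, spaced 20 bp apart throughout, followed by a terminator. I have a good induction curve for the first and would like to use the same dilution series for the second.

Yes, keep your dilution series. Matching operator counts can mislead when one array has its operators inside intact promoters and the other has them bare. The bare version captures TetR more effectively, raising leak and moving the response to lower inducer concentrations. Your inserts both contain bare operators at the same spacing, so that difference is absent.

Count sites as usual, multiplying repeats by operators per repeat by plasmid copies. Both 12 × 2 × 10 and 8 × 3 × 10 give 240 per cell, so expect about the same curve.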